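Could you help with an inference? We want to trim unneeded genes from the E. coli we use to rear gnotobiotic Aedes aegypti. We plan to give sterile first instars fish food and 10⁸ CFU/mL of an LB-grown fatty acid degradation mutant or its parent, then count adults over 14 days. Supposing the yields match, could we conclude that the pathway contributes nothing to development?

Consider how much prepared material enters along with the thing you're testing. When a product is available from elsewhere, disabling its manufacture changes little, however much it matters. Pharmacologists face this with sphingosine kinase 1: culture serum contains the enzyme's lipid product, which may be why an inhibitor can seem ineffective at selective doses.

Your serum is the inoculum. So many broth-fed cells probably deliver metabolites that bacteria would otherwise have to make from fish food, so you could discard useful genes. Matching yields would show only that the mutant works at that dose.

A heavy inoculum does hide this pathway's contribution, and extra replicates leave the masking in place. Test both strains, washed, at about 10³ and 10⁸ CFU/mL, with equal food and uninoculated controls. Check that the parent supports development at the low dose, and count viable bacteria in the water and in fourth instars. If the mutant multiplies and colonises normally there but yields fewer adults, keep the genes.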